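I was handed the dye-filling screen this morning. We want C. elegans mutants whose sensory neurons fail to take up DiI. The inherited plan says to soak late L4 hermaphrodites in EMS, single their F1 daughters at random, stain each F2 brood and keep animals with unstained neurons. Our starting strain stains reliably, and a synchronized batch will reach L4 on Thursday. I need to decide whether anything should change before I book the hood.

Each mutant in this screen arises when an F1 carries a new allele in her germline and self-fertilizes, making about a quarter of her brood homozygous if she is an ordinary heterozygote.

When would the parents' age worry me? EMS lesions can take several divisions to become mutations. After late treatment, that may happen within the F1 embryo, producing an animal that looks mutant but has normal germ cells. If I were choosing dominant mutants by their F1 appearance, I would treat at about L2 to avoid those dead ends.

But my F1s are singled at random, and I first look at the phenotype in the F2. Any induced allele I find there has already traveled through an F1 germline. A change confined to an F1's body never becomes a candidate.

Late L4 treatment is therefore appropriate, and I will book Thursday. I will keep one line per positive F1 plate and restain its progeny to confirm the defect, as usual.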